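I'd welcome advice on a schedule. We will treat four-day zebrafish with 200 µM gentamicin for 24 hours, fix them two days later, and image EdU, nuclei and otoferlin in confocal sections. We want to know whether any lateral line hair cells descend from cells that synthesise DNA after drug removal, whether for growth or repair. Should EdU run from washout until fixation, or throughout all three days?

Overlapping cells could give false double positives, but your optical sections and nuclear stain let you separate them. More interesting is the day between the first damage and washout, because an early response can finish before a late assay begins. PCR months after viral challenge probably misses cleared infections in vaccinated monkeys for that reason.

Your fish may well have such an early response. EdU started after day-long gentamicin can miss the regenerative increase, probably because precursors have already replicated. Anyone measuring that increase should give the two together, then chase in plain medium.

However, the omission only misleads if those earlier cells belong in the answer. You are asking about synthesis after removal, so they should stay unlabelled, and continuous EdU would make them indistinguishable from the cells you want. Start 500 µM EdU at washout and continue until fixation.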